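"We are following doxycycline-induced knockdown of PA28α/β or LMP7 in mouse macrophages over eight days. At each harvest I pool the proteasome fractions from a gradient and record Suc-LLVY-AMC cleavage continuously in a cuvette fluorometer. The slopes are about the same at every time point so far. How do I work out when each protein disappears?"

Calling these knockdowns failures from steady slopes could mean discarding cells that have already lost their targets. Date the loss by probing every harvest for both PA28 and LMP7 on Western blots. Gradient fractions can stay nearly fully active without PA28, and laboratories disagree, for reasons still unclear, over whether LMP7 loss slows, spares or accelerates cleavage.

That mixed picture may not transfer to acute knockdown. Measure wild-type cells and both full knockouts in your cuvette assay to learn whether slopes respond at all, remembering that partial depletion may differ.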